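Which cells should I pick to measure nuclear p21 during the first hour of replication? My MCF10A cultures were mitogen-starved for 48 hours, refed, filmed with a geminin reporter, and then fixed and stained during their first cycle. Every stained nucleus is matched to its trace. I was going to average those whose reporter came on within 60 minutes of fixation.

That average would largely describe cells that have yet to make detectable DNA. Following starvation, EdU incorporation trails the geminin rise by around an hour, even though they come together in cycling MCF10A.

Select cells between d and d + 60 minutes past onset, where d is that lag. Provisionally, this means 60–120 minutes, which you should flag as an assumption because the evidence is slim. To get your own d, film a sister well, finish with a brief EdU pulse, and locate the time since onset beyond which median EdU remains above G1 levels.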